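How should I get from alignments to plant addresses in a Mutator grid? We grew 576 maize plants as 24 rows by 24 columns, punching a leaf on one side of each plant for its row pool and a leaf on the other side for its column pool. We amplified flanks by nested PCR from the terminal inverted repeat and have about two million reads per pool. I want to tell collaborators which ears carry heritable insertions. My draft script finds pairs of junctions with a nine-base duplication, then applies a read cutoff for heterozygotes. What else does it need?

Best answer: Replace both of those filters. Junctions differ in repeat variant and flank, so they amplify and align very unequally. Counts can differ hundreds of times over between real insertions, and something like a quarter may show only one end despite deep sequencing. Each insertion is fairly reproducible across pools, though, so make row and column agreement your evidence.

1. Confirm the sampling records. Opposite leaves should confine somatic events to one axis, whereas shared tissue would not. Use transposition-inactive plants when you can.
2. Keep reads with the expected transposon bases beyond the primer and an alignment starting near the junction.
3. Shift reverse-read starts eight bases left so that both orientations share a coordinate. Sum the ends and **accept sites with only one**.
4. Allow up to four equally good alignments per read, choose each insertion's best-supported location, and flag ties.
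5. Merge positions within about three bases only if they share pools, since separate insertions can be adjacent.
6. Calculate normalized count = raw count × mean pool total / this pool's total. Set a low floor from background in unrelated pools, without reference to other insertions' abundance.
7. **Call sites above the floor in exactly one row and one column.** The intersection is your plant. Counts often agree within twofold, but do not require it, because tenfold gaps occur.
8. Label single-axis sites as probably somatic and ubiquitous sites as ancestral. Sites in several rows and columns are shared germinal insertions that need genotyping to assign.

Then check that row and column counts correlate and that calls spread evenly over the pools. Pools rich in single-axis sites suggest active plants, so scrutinize their intersections. End bias depends on the protocol, so measure yours among the two-axis calls. Finally, confirm inheritance in progeny, making sure to include faint and one-ended calls.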